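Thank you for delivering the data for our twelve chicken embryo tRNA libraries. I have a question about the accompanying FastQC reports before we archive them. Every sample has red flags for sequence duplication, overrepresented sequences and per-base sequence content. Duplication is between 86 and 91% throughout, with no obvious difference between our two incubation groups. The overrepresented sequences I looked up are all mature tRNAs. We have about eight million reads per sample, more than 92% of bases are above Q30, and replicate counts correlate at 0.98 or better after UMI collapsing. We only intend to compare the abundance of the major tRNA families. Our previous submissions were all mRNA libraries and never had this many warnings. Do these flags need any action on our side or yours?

No action is needed on either side. All three flags are expected for tRNA libraries, and your data look well suited to comparing the major families.

FastQC assumes a diverse, randomly fragmented library, which your mRNA submissions resembled much more closely. Here, eight million reads come from a few hundred tRNA genes at most, so the same sequences inevitably recur and the abundant ones are listed as overrepresented. The reads also start at similar positions and share conserved bases, which skews the per-base content. FastQC does not use UMIs to identify molecules, so 86 to 91% is not your PCR duplication rate. Your base quality and replicate agreement after collapsing are better guides, and both are very good.

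You can go ahead by summing the UMI-collapsed counts by anticodon family and comparing the incubation groups in DESeq2 or edgeR. Keep reads that map to several copies within one family, counting each once, because mRNA pipelines often discard them.

Please archive the reports as they are, together with the raw FASTQ files, the UMI layout and a short note that these flags are normal for tRNA sequencing.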